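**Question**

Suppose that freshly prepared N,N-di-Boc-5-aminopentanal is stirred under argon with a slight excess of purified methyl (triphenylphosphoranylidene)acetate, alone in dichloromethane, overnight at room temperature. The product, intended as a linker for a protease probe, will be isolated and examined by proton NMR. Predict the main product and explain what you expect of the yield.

**Model answer**

Air oxidation of the aldehyde is unlikely, because it is fresh and kept under argon. The substrate also depends on protection to stop its two ends joining, and a reagent that removed that protection could divert it into a ring. In Lewis acid-catalysed phosphonate condensations it gives 5% or less, possibly because one Boc is lost, so 5-azidopentanal is used there.

That proposed route needs an acid to detach the Boc group. This flask contains only the aldehyde, solvent and a weakly basic stabilised ylide, so the nitrogen stays doubly protected.

An ordinary Wittig reaction should give a good yield of the mainly E unsaturated ester, retaining both Boc groups. Run it as written and remove triphenylphosphine oxide by chromatography.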